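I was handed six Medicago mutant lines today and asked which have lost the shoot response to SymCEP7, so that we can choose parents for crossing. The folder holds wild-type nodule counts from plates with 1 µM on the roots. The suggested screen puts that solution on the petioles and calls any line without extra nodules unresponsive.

My calls depend on the wild type gaining nodules, and at 1 µM on petioles it should make fewer, later ones. I could label every normal line defective. Shoot dosing bypasses the endodermis, which is probably why promotion lies at 10 pM to 10 nM and is gone by 100 nM. I'll first run wild type against water in tenfold steps from 1 pM to 1 µM. If 10 nM promotes as expected, I'll screen there, starting at inoculation, with water controls for each line and cra2 as my unresponsive reference.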